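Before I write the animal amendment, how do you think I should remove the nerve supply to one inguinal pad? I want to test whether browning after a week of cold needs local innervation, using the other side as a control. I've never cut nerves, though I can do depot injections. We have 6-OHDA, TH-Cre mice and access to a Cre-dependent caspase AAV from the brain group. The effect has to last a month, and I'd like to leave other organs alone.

I'd inject 6-OHDA locally, which suits your skills and largely spares sensory fibres. The caspase virus risks poor retrograde uptake and killing TH-positive sensory neurons.

1. Prepare about 10 mg/ml in saline with 1% ascorbic acid, fresh, cold and dark. Discard it if it discolours.
2. Expose the pad and give ten to twelve 1 to 2 µl injections, pausing to limit leakage. Give the other side vehicle.
3. Allow two weeks before cold exposure, so you finish before much regrowth.
4. Pilot to one month, checking TH staining or noradrenaline in both pads, brown fat and heart against vehicle-only mice. Reduce the dose if it spreads.

Include repeat dosing and surgical denervation as fallbacks in the amendment, bearing in mind that cutting also removes sensory fibres.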